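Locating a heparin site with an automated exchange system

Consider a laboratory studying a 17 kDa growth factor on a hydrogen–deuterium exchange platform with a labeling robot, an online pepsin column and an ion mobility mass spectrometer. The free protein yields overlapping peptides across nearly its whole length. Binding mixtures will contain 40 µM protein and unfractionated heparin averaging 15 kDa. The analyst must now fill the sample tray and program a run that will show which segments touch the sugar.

Most analysts would first calculate occupancy and add enough heparin to saturate the protein. With long chains, this can destroy the map. Each chain binds several proteins through rather indiscriminate electrostatic contacts and may promote aggregation. Even at equal molarity, the entire protein can appear protected while peptides disappear. Occupancy calculations predict neither effect, and ion mobility cannot undo what happened in the vial.

Begin instead with protein in excess, and titrate.

1. Prepare five proteins per chain, alongside two per chain and a heparin-free control. Heparin in mg/mL equals protein (µM) × chain mass (kDa) / (1000 × ratio). Here, 5:1 requires 0.12 mg/mL and 2:1 requires 0.30 mg/mL.
2. Verify binding in the labeling buffer, for example by a size-exclusion shift, since salt weakens it.
3. Program an exposure of 30 seconds or less, labeling by hand if necessary. Protection with limiting heparin may be visible only early.
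4. Pilot every ratio with deuterium, comparing coverage, isotope envelopes and uptake with the control. An undeuterated digest cannot expose blanket protection.
5. Adopt the least heparin that gives reproducible, localized protection and good coverage. Reduce it if protection is global or peptides vanish, and raise it gradually if nothing changes.

Trust most the regions that respond first and strengthen with more heparin. Those appearing only at higher doses may be indirect, while unchanged regions remain possible contacts because binding may be incomplete. Inspect bimodal envelopes before averaging, as they may represent aggregated, tightly bound or mixed free and bound populations.

A positive surface patch supports direct contact, whereas a protected neutral or disordered stretch may indicate folding or protein association. Confirm important sites by mutagenesis.

The evidence for 5:1 is thin and laboratories report mixed results, so let your own pilot decide. Physiological salt or weak binding may demand more heparin, and short fragments that bind one protein may still need ligand excess.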